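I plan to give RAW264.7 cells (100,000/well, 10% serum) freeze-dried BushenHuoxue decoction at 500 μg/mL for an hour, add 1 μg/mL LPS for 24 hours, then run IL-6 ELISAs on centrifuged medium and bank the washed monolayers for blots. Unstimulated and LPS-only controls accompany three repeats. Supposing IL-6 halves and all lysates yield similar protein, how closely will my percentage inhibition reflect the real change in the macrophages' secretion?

If the halving were wrong despite normal controls, the fault would have to lie in something unique to the extract-treated wells, since neither control contains decoction. Working backwards from the absorbance reading, there are two candidates: the assay missed IL-6 that was present, or fewer living cells were there to make it.

Extract does travel with the medium into the ELISA, and plant polyphenols can bind proteins or disturb peroxidase detection. To explain this result, however, it would have to hide about half the IL-6. The medium contains several milligrams of serum protein per millilitre to compete for nonspecific binding, and supernatants from such strongly stimulated cells normally need substantial dilution. A sandwich assay also washes away soluble extract before the enzyme and substrate are added. Interference on that scale is unlikely.

Toxicity deserves more thought, because 500 μg/mL of a crude mixture is not automatically harmless. Cell loss alone would need to remove roughly half the producing cells, early enough to affect most of the accumulation. Dead macrophages generally detach or leak their contents over 24 hours, so such a loss would leave clearly less protein in the washed monolayers. Similar lysate yields argue directly against it. Protein is an imperfect measure of viability, and a difference of roughly 10 to 20% could pass unnoticed, but even that would leave about 38 to 44% inhibition per cell. Injured cells that stay attached are possible, though unlikely to account for a twofold fall with protein preserved.

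The percentage inhibition should therefore track the real change closely, within ordinary ELISA error, provided the diluted samples fall on the standard curve. A halving with similar lysate protein is best read as about 50% less IL-6 secreted over 24 hours by a comparable mass of macrophages. Unstimulated secretion should be so low that subtracting it barely changes the figure.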